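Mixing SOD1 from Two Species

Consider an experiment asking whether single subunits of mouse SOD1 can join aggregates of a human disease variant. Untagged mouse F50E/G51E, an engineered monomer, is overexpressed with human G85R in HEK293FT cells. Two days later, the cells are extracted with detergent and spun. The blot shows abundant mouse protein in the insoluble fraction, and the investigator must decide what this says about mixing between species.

Fractionate cells expressing only the mouse monomer, under identical conditions, before interpreting that band. Compare its pellet-to-supernatant ratio with those of wild-type SOD1 and the strongly aggregating mutant A4V. Pelleting can indicate recruitment only when this baseline resembles wild type.

Expect it to resemble A4V. Both mouse and human F50E/G51E become insoluble unaided after two days of overexpression in these cells, despite the purified monomer's nearly normal fold. Microscopy cannot replace this control, since even the human version, whose fluorescent fusions look soluble, pellets when untagged.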